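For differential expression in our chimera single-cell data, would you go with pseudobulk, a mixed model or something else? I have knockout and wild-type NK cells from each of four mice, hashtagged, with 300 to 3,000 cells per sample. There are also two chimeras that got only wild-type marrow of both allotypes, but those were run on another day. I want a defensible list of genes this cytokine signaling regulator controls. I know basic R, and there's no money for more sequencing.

Use pseudobulk with a paired design in edgeR. Your replicates are the four mice, and a cell-level mixed model adds complexity with little gain here. DESeq2 is equally defensible if you already know it.

Remove doublets and ambiguous hashtags, then sum raw counts by mouse and genotype to give eight samples. Use the design ~ mouse + genotype, and run filterByExpr, calcNormFactors, estimateDisp, glmQLFit with robust = TRUE, and glmQLFTest. Take a 5% FDR and plot the four paired changes for your main hits. Three hundred cells is generally enough, so don't downsample.

Analyze the two wild-type chimeras separately, comparing allotypes within each mouse so that the day effect largely cancels. Two mice can't exclude allotype effects, but they let you flag hits that shift similarly without the knockout. Also flag genes near Ptprc or the targeted locus, where linked donor DNA can alter expression.

Check NK maturation subsets before interpreting the list, because a shift in their proportions can masquerade as regulation. If they differ, repeat the analysis within subsets having at least 30 or so cells per sample. If few genes pass, test cytokine response gene sets with camera rather than loosening the cutoff. Describe your hits as altered relative to wild-type cells in the same host, since some will be indirect. Competition for cytokine might also shift the wild-type cells, which your control chimeras can't settle because they were run on another day.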